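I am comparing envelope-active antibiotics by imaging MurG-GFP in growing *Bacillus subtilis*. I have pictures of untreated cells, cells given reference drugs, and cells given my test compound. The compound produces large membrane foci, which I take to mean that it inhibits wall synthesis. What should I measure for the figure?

Measure the signal outside those foci. Valinomycin also produces large foci, because depolarization clusters fluid membrane domains and MurG stays with them. In early images, score small foci and cytosolic fluorescence separately against your references. Persisting small foci suggest valinomycin-like depolarization, their disappearance suggests vancomycin-like lipid II binding, and added cytosolic signal suggests nisin-like binding with pore formation. Each pattern rests on one drug, so treat a match as provisional. Before naming a mechanism, test the potential with DiSC3(5) and GFP-MinD, and check whether unclustered, membrane-bound GFP-MreB still moves.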